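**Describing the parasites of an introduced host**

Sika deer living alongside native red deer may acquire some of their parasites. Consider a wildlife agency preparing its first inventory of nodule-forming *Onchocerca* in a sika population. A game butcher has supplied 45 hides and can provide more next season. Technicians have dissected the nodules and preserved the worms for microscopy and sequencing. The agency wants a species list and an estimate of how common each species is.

A nodule lying beneath the skin can end up on either the hide or the carcass. In red deer, *O. jakutensis* comes off with the hide, while *O. flexuosa* generally stays in the fascia covering the back muscles. A collection of hides can thus omit a common species, however carefully its worms are identified. The evidence in red deer is limited, and sika may differ, so the inventory must check this for itself.

Choose animals without regard to visible nodules, and examine them before the butcher trims the meat. Give hide and carcass the same number. Inspect the inside of the hide, then the exposed fascia from shoulder blades to sacrum and over the thighs. Note the surface and body region of every nodule, and identify its worms by morphology together with nd5 or cox1 sequencing.

A table of species against surface will show whether skinning separates the parasites in this host. Estimate prevalence from the fully examined animals. The original hides can confirm that a species is present, but cannot establish that another is scarce or absent.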